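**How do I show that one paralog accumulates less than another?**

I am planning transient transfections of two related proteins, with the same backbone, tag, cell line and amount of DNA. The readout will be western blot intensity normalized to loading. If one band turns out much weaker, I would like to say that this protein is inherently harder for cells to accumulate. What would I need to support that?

**Best answer**

You would need to compare both proteins in a second vector. One backbone can hold back one paralog far more than the other, so keeping it constant does not remove its influence. Human G6PC2, for example, lags far behind G6PC1 when expressed from pcDNA3.1D in rat 832/13 cells, but roughly matches it when both are in pJPA5.

Clone both of your inserts into another high-expression vector without altering the tags. Transfect all four constructs side by side, at your normal DNA dose and a lower one, using at least two preparations of each plasmid. Run lysate dilutions to get faint and bright bands into a measurable range. After normalizing to loading, calculate the weaker protein divided by the stronger for each vector and dose.

If the new vector narrows the gap at both doses, call the gap vector-dependent and switch to that vector. If it does so only at the higher dose, suspect that the stronger protein has hit a ceiling. If the gap stays, measure mRNA and protein turnover before writing "inherently."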